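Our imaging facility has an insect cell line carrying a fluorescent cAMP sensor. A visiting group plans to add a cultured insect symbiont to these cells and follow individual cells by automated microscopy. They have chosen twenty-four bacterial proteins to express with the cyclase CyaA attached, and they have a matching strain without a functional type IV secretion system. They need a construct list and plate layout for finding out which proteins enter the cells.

The usual design puts CyaA at every N-terminus to leave C-terminal signals free, but it misses substrates that need the reverse arrangement.

Consider what changes the fluorescence. A fusion must be made, recognised and transported before host calmodulin activates CyaA. Roughly, added cAMP is proportional to fusion abundance × fraction delivered × cyclase activity. A blot checks only the first factor. Tag position can push the second towards zero, perhaps by disturbing folding or chaperone binding. Imaging more cells cannot recover protein that never arrived.

Since even proteins sharing a domain can favour opposite placements, the delivered fraction must be probed from both ends for each candidate. That means forty-eight constructs, comprising CyaA–protein and protein–CyaA with one promoter and backbone. Verify expression and give each construct wells with each strain. Add wells for no bacteria, CyaA alone and a validated substrate.

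Score the fusions individually. Either one establishes a hit if its response repeatedly exceeds background and clearly falls without secretion. A lone negative remains inconclusive. Few proteins underpin this warning, so use the paired wells to see how much placement matters here.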